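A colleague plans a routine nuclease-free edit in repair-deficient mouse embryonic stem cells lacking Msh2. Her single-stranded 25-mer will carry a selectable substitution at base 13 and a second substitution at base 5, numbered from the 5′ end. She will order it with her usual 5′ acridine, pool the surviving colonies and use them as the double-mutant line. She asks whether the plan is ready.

That pool would probably be mostly single mutants. Acridine increases colony numbers, but the oligo is still cut internally and base 5 is usually lost. She should instead put phosphorothioates at linkages 5–6, 6–7 and 7–8 and a locked nucleic acid at base 13. Retention could plausibly rise from a tenth to nine tenths at her target too. She should run versions with and without the linkages, count colonies per cell plated, and sequence about 20 each. Unless the unprotected version suffices, she should adopt protection if it clearly helps and yields enough, pooling only confirmed double mutants.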